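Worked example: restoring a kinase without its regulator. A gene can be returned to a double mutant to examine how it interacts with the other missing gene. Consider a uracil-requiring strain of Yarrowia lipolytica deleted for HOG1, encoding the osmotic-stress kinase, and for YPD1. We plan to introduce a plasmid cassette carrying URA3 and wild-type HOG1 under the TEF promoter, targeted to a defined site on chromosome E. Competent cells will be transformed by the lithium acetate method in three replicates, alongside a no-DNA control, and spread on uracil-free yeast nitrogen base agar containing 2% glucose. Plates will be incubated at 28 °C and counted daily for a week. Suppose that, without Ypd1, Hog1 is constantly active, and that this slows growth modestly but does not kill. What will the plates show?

Let's follow a cell that takes up the cassette. It gains URA3, so it can grow without uracil, and it gains Hog1, which stays active because Ypd1 is missing. We have assumed that this costs some growth but does not kill. If doubling takes roughly 30% longer, a colony normally visible in three days takes about four, well within our week.

Could a faulty plasmid or poor competent cells leave the plates empty and mimic lethality? The no-DNA control would not reveal that, and cells lacking Hog1 may tolerate the PEG and heat shock less well. However, efficiency would have to collapse almost completely to remove every colony. Lithium acetate transformation with URA3 selection is routine in Yarrowia, and nothing here points to such a failure. A parallel URA3-only transformation would check it and provide a growth comparison.

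We should also ask whether every colony carries working HOG1. Yarrowia favours non-homologous integration, so some cassettes will land elsewhere, and a few may lose HOG1 while keeping URA3. Those escapers would dominate if Hog1 were lethal, but with only a modest penalty the intact transformants form colonies too.

So we expect Ura+ colonies in all three replicates, and none or almost none on the no-DNA plates. They should appear at around three to five days, somewhat smaller and later than URA3-only transformants, with broadly similar final counts. We would confirm intact HOG1 and the chromosome E junctions by PCR before studying them further.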